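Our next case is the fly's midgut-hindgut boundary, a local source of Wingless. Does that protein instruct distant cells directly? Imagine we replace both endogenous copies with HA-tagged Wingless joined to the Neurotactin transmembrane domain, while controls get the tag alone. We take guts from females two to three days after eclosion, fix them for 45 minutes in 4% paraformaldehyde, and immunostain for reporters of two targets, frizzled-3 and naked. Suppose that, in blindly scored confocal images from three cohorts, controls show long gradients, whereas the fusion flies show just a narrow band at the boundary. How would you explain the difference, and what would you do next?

Your stain reports where cells have switched on Wingless targets, so it measures the response and only indirectly the ligand's location. Suppose Wingless never acted directly at a distance, and the gradient came from a relay signal or from reporter protein persisting in cells that once touched the source. An active tethered protein should still trigger the relay or mark those cells, leaving the long gradient largely intact. Its collapse for both targets argues against those explanations.

Could the fusion simply be a weaker ligand? A roughly exponential gradient loses only about 0.7 of a decay length when its source strength is halved. Reducing a long gradient to a narrow band would take a large loss, which should also leave the boundary very dim. Your fusion activates both targets locally and, as the only Wingless, supports development to adulthood. A modest change in potency is possible, but it is unlikely to explain this pattern.

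The other consideration is that the tether has been present throughout development. The neighbouring midgut could have changed identity and become unable to express the reporters. That would have to affect the whole distant field while sparing the cells beside the source, and would itself most likely reflect an earlier need for Wingless spread. It mainly limits what you can say about when the signal acts.

The likeliest explanation is that Wingless normally leaves the boundary and directly activates distant cells, while the tether confines it to cells at or touching the source. Next, I would make marked clones lacking Arrow or Dishevelled far out in the control gradient, inducing them in adults and allowing time for the reporter to decay. Direct action predicts reporter loss within the clones with their neighbours unaffected, whereas a relay through another pathway predicts continued expression. Alongside that, compare extracellular HA distribution, peak reporter intensity and regional markers between genotypes.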